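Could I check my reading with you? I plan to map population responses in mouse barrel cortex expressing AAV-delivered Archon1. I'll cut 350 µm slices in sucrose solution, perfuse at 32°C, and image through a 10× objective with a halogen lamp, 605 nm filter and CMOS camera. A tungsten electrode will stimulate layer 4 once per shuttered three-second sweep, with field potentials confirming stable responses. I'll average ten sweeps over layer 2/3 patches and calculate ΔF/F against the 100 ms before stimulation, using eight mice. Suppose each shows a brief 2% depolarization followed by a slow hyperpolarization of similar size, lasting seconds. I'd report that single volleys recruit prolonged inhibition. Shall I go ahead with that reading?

The fast and slow components need separate consideration. Archon1 brightens with depolarization, so a brief increase locked to the field potential is plausible. Sucrose cutting and recording at 32°C are unlikely to create the later dip, and stable field potentials argue against rundown. They do not, however, tell you what the optical signal represents seconds later.

Population imaging of this kind grew up around bright voltage dyes, whose fluorescence dominates the collected light. Archon1 is very dim and is usually excited with intense red lasers. Under a filtered halogen lamp, much of your baseline could be autofluorescence or leaked excitation light. Activity changes tissue scattering over seconds, which could modulate that background and resemble hyperpolarization. A single volley may produce only a small scattering change, but you have no measurement of its size here.

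The shutter adds another risk. Bleaching of Archon1 should be modest at this intensity, but background bleaching or reversible changes in the rhodopsin could restart with every opening. A 100 ms baseline cannot define that drift over three seconds. Both artifacts would survive averaging and recur in all eight mice.

Real inhibition remains possible, although GABA-B responses to one volley usually fade within roughly a second. Resting cortical neurons also sit fairly near the inhibitory reversal potentials, so a sustained hyperpolarization as large as the initial depolarization would be surprising.

I would hold off on reporting prolonged inhibition, as I think the slow component is more likely optical than electrical. Make two additions. First, interleave identically shuttered sweeps without stimulation and subtract them. Second, because subtraction cannot remove evoked scattering, record in current clamp from several expressing layer 2/3 cells during imaging, at rest and with physiological chloride. If the corrected dip persists and those cells hyperpolarize with a matching time course, your reading becomes well supported.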